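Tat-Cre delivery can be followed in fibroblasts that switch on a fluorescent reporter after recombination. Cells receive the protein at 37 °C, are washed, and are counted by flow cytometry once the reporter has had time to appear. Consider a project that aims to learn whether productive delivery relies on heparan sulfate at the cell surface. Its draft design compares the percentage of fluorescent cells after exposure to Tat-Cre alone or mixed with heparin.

A two-condition design assumes that heparin can only reduce uptake. That assumption fails for a cationic protein on CHO cells at 37 °C: low doses of long-chain heparin increase its measured uptake by up to five times, and high doses block it, although the protein alone enters mostly through heparan sulfate. A different cationic peptide is inhibited even by low doses. Neither pattern can be assumed for Tat-Cre on fibroblasts, and the protein-to-heparin ratio is no dependable guide.

**Establish the response to heparin.** Choose a Tat-Cre concentration that recombines only a minority of cells, so that an increase would be visible. In the delivery medium at 37 °C, test no heparin alongside approximately 25, 8, 3 and 1 proteins per chain. For 1 µM protein and 12 kDa heparin, these are about 0.5, 1.5, 4 and 12 µg/mL. Continue to higher concentrations if none inhibits, since the absolute dose may be what matters.

**Select the control.** Where recombination declines throughout, use a clearly inhibiting dose. Where it rises and then declines, use a dose past the peak that falls well below the heparin-free value.

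**Interpret any increase.** Recombination requires Cre to reach the nucleus, but protein left on the surface could enter after the wash. To claim greater uptake during the exposure, examine labelled Tat-Cre by confocal microscopy at that time, with external fluorescence quenched.

**Test the cell's own glycans.** Omit heparin, and compare untreated fibroblasts with those given mixed heparinases I–III at 0.1 U/mL for 1 h at 37 °C. A matched glycosaminoglycan-deficient reporter line is an alternative, although its defect may extend to chondroitin sulfate.

For this project, replace the single mixture with the titration, add the digested cells, and report a reliance on heparan sulfate if digestion lowers recombination.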